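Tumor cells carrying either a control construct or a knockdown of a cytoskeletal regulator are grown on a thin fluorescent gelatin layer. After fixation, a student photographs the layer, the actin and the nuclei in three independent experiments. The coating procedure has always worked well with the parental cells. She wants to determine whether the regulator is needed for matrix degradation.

A dark patch shows that gelatin is missing, and cells can remove it by force as well as by digestion.

**Why might measuring all dark pixels give her the wrong answer?**

The knockdown may cause cells to tear a layer that withstands controls. Tears would inflate only that group's score, hiding or reversing a loss of digestion.

**How should she obtain the measurement?**

She should inspect raw gelatin with actin in both groups, blind to identity, and outline sharp gaps beside bright folds. After excluding gaps and folds from background estimation and scoring, she applies one threshold and divides digested area by nuclei from the same regions. She also reports torn area, the fraction of cells excluded and the percentage forming invadopodia. If neither group has folds or tears, plain thresholding suffices.

**How can she check her answer?**

The sorting rules are reasoned but unproven. Repeating with GM6001 should largely eliminate digestion and leave tears. She should also compare results with and without exclusion, which may remove the most affected cells. A group whose gaps cannot be sorted is unquantifiable.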